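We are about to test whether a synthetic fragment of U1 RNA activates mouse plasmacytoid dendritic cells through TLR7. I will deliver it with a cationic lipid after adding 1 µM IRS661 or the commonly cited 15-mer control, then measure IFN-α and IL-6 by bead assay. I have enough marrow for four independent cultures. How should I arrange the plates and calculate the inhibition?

Change your control order first. At your dose, that 15-mer can trigger both cytokines by itself. It can also raise agonist-driven IL-6 with little change in IFN-α, which would make IRS661 seem more effective against IL-6 than it is.

Ask for IRS661's twenty bases in scrambled order on a full phosphorothioate backbone. Disrupt the 5′ inhibitory motif without creating CpGs or guanine runs, and use it at 1 µM too.

For each culture, lay out nine conditions. The rows are vehicle, scramble and IRS661, and the columns are medium, lipid alone and lipid with RNA. Read both cytokines in all nine. Supporting data are limited, so these wells must establish whether your scramble is suitable.

It should give baseline values in the first two columns. In the third, its ratio to vehicle should be near one, with uncertainty well below the inhibition you hope to detect. Replace it if it stimulates, and lower both oligo doses if it inhibits.

Subtract the vehicle-in-medium baseline, then calculate 1 − (IRS661 / reference) against both vehicle and scramble. Disagreement points to control activity.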